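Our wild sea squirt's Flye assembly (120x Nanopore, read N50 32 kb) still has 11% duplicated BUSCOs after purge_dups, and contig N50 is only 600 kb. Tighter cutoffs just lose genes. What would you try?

Your likeliest problem is the extreme heterozygosity of wild ascidians. Flye collapses similar stretches, separates divergent ones and breaks at the transitions, which purging cannot repair. I would remove the haplotigs' reads and reassemble, leaving Flye fewer forks.

Align the reads to the whole assembly, haplotigs included, with LAST and last-split. Discard those assigned to purge_dups haplotigs, keep the rest, including unaligned reads, and rerun Flye. Repeat until no haplotigs are flagged, resetting cutoffs each round because filtered regions fall to half depth. Polish the round that best balances N50 and duplication without losing complete BUSCOs, which need not be the last. The gain is uncertain, so compare against your purged draft.

If the reads are R10.4.1, also run a recent hifiasm in --ont mode, which separates the haplotypes deliberately. Use super-accuracy FASTQ files, rebasecalling if necessary, and keep reads above roughly 10 to 15 kb and Q10, aiming for 60 to 80x. Check that the homozygous coverage in the log is about twice the heterozygous peak, and set --hom-cov if it is wrong. Compare the primary assembly with both haplotype assemblies, since one haplotype may make the cleaner reference. If duplicates persist, lower -s from 0.55 towards 0.3. For R9.4.1 reads, try PECAT or NextDenovo instead.

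Meanwhile, map the unfiltered reads to your current assembly and check depth over the duplicated BUSCOs. Pairs at half depth with the same neighbouring genes are alleles, probably too divergent for purge_dups to align. Pairs at full depth in different surroundings are real duplicates and should stay. Contigs at odd depth or GC suggest food or commensals, which BlobToolKit will help you remove. If your animal is colonial, also look for more than two haplotypes in the reads, because fused colonies can mix genotypes and you may need a fresh sample.

If allelic copies survive reassembly, try HaploMerger2 on the soft-masked contigs, as it was designed for very polymorphic genomes. You can also remove redundant contigs by hand using shared gene order and half depth. Hi-C, ideally from the same animal, is the fallback for chromosome scale, but only after the duplication is resolved.

Judge each attempt on assembly size, unfiltered read depth and BUSCO together. Run BUSCO before purging to get your baseline, because tunicates have lost or greatly altered some conserved genes, and even a good assembly may fall short of 100%.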